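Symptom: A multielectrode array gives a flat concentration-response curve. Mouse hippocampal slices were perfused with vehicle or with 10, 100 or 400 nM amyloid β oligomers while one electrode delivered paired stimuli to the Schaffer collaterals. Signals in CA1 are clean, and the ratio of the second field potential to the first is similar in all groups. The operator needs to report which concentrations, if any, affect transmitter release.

Action: Measure FM1-43 unloading or pHluorin responses at each concentration against vehicle, and trust these over the array. Release can climb at low doses and drop at high ones, and flat ratios exclude neither. Resting desensitization of AMPA receptors might disguise an increase. This proposal is unreplicated, and laboratories dispute whether desensitization ordinarily reduces the ratio, so check on your rig. As a secondary test, repeat treated and vehicle recordings in 100 µM cyclothiazide to block desensitization. Run time-matched slices without the blocker to separate its own effect from drift.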